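A rule written for typical positives rejects the real but unusual ones. Scalp recordings scored only at a modulated tone's central frequency miss healthy listeners whose response appears only at a side frequency, possibly because their brains encode the tone differently or because noise hides the central peak.

Likewise, drug screeners who insist that a receptor model reproduce a compound's crystal pose can throw out their best model. A pocket formed around an odd pose possibly fits other active compounds better, but it never gets tested.

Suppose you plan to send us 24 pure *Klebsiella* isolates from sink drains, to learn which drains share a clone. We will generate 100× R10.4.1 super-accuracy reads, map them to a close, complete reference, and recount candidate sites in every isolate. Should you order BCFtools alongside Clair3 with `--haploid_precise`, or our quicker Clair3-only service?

The quicker service gives each site one way to qualify, so atypical ones disappear. Its equivalent of the central frequency or crystal pose is a homozygous call. Real SNPs inexplicably labelled heterozygous are dropped, and if every carrier loses them, distinct clones draw closer.

Order both. You cannot just widen acceptance, as with side frequencies, because heterozygous calls are mostly false. We pool both callers' sites, including uniquely mapped repeats at normal depth, and require clear majorities on both strands. Since mapping doesn't always beat assembly, also request Illumina validation of a subset and polished assemblies for borderline clusters.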